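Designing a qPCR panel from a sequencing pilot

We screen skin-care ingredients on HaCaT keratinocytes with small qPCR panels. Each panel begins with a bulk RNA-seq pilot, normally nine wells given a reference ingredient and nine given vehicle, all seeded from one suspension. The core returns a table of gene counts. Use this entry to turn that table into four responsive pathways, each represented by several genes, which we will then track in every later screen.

The panel is only as good as the pathway calls, so settle how to test enrichment before designing primers. Steps 2 and 3 matter most.

1. Estimate gene dispersions in edgeR from unnormalized counts. Wells from one suspension may behave almost like technical replicates. Expect trouble at 0.01 or below, and let the next step decide intermediate cases.

2. Plot score against abundance. After median-of-ratios normalization, calculate each gene's signal-to-noise ratio, (μ1 − μ2)/(σ1 + σ2), from the group means and standard deviations. Sort by mean count and make one boxplot per 1,000 genes. Widening below a few tens of reads is normal. Continued widening means that abundance is inflating scores.

3. If widening continues, use preranked gene-set enrichment analysis (GSEA). Supply every expressed gene with its signed score, and choose gene-set permutation and the classic, unweighted statistic, which sees only ranks. Default GSEA lets a few huge scores dominate a set, then compares it with label-shuffled data in which those scores have vanished. Pathways with no excess of responding genes would reach the panel, and extra wells would not prevent it.

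4. If the spread is level and most dispersions exceed 0.1, keep phenotype permutation. It has the advantage of respecting correlation between genes.

5. Inspect each candidate's leading edge, meaning the genes that drive its score. If it amounts to a few abundant transcripts, other members chosen for qPCR may not respond.

6. Run random gene sets of matching sizes. Almost none should pass a false discovery rate of 0.05, so a crop of hits points to a faulty test.

7. Retest the finalists with camera, which allows for gene correlation. Correlation exaggerates preranked significance, and random sets cannot expose this. Which permutation scheme controls errors better overall is still an open question.

8. Choose up to four pathways that survive these checks, and design primers for several responding genes in each, so that no readout depends on one transcript.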